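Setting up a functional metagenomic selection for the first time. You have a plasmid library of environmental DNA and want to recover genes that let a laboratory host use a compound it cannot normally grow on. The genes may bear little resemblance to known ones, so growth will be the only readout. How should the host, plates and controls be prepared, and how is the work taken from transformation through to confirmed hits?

Establish a clean selection before using any library: the host carrying empty vector must fail to grow on the compound at the density and incubation time you intend to use.

Choose a host that transforms well and can metabolise the expected breakdown products, so that one or two genes will suffice. E. coli DH10B is convenient but needs leucine. Pseudomonas putida, with a compatible vector, is often better for aromatics.

For a carbon source, use M9 with magnesium, calcium, trace elements, required supplements, antibiotic, any inducer and 1.5% purified agar. Start with 5 to 10 mM filter-sterilised compound. For a nitrogen source, omit ammonium and supply glucose. Prepare these controls:

- Empty vector on the compound reveals background growth and host mutants.
- Library without the compound reveals growth on carryover or impurities.
- Empty vector on complete glucose minimal medium, with and without the compound, checks the recipe and toxicity.

Then take the library through selection:

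- Electroporate, recover for an hour in SOC and titre a sample. Aim for five to ten times as many transformants as independent library clones.
- Grow for a few hours with antibiotic, freeze aliquots and wash the rest twice in salts.
- Spread about one to ten million cells per plate. Incubate bagged at 30°C for up to three weeks.
- Restreak colonies on selective plates, since some will only be feeding off their neighbours.
- Isolate each plasmid and retransform fresh host, selecting only for the antibiotic. With a real hit, essentially all transformants then grow on the compound.
- Sequence the inserts, look for overlaps and identify the responsible genes by subcloning or disruption. Confirm that yield in liquid rises with compound concentration, ideally using a second supplier's batch to exclude impurities.

If nothing appears, repeat the plates and controls at several higher concentrations, up to what the host tolerates, since an enzyme that handles the compound inefficiently may need much more of it to support growth. You can also enrich in liquid with a little usable nutrient, such as 0.01% glycerol, to help weak clones establish. After that, try another host or larger inserts, since expression, uptake or pathway length may be limiting.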